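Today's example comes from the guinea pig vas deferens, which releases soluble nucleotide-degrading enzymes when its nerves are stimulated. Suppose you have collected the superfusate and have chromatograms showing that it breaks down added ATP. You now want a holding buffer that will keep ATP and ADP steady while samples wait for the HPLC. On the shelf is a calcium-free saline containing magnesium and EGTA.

Calling that buffer protective could get the ATP effect backwards. With enzymes released from bladder lamina propria, it hastens ATP loss and stops ADP breakdown, so ADP builds up, although the prominent enzyme, NTPDase1, accepts either cation.

Reports elsewhere conflict, so test your superfusate. Wash equal portions into normal saline, magnesium with 5 mM EGTA, and cation-free saline with EGTA plus 5 mM EDTA. Give each etheno-ATP in one tube and etheno-ADP in another, and follow the percentage remaining for an hour. Accept a holding buffer only if both match enzyme-free controls.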